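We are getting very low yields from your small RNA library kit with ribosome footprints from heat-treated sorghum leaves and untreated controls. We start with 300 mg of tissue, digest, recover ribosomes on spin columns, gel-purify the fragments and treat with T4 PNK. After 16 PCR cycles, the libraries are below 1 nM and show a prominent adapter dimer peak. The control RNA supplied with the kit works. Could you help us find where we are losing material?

The most likely problem is that too few footprints have ligatable ends, followed by losses during purification. The working control suggests that the kit is fine, and adapter dimer is typical when usable insert is scarce. Since both groups fail, heat treatment is unlikely to be the main cause.

Please check the PNK step first. RNase I leaves a 5′ hydroxyl and a 3′ phosphate or cyclic phosphate, whereas ligation needs a 5′ phosphate and 3′ hydroxyl. Incubate with PNK without ATP for 30 minutes at 37°C, ideally near pH 6, then for another 30 minutes in standard PNK buffer with 1 mM ATP. That buffer often contains no ATP. Clean up before ligation, and avoid ammonium acetate before PNK because ammonium inhibits it.

Next, check recovery. With size exclusion columns, ribosomes are in the flow-through. Silica cleanups need the small RNA protocol, with extra ethanol, or footprints wash away. Elute crushed gel slices overnight and precipitate with glycogen. Poor extraction or overdigestion is also possible, so grind these tough leaves thoroughly in liquid nitrogen and titrate nuclease against measured RNA.

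To locate the loss, use a synthetic RNA of about 30 nt with a 5′ hydroxyl and 3′ phosphate. Add equal amounts before gel purification and just before PNK in separate tubes, and run the kit control both alone and mixed with your footprints. If only the pre-gel sample fails, recovery is responsible. If both synthetic samples fail, suspect PNK or its cleanup. If your footprints suppress the control, remove inhibitors with another cleanup. If everything works, look for a footprint band near 28 to 30 nt using SYBR Gold, and pool two or three extractions if it is faint.

For the repeat, dilute the adapters two- to fourfold if input remains low, and gel-purify the library, which runs about 30 bp above the dimer. Extra PCR cycles would mostly add dimer and duplicates.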